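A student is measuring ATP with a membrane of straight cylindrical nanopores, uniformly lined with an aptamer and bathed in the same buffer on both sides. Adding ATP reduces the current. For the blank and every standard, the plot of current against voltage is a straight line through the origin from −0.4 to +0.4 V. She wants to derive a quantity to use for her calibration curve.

Use the fractional conductance change, taken at either polarity. Polarity matters in rectifying pores, where a switching layer's charge and permeability effects combine on the weak branch and oppose each other on the strong one. These straight lines show no rectification, so the ordinary derivation holds.

At concentration c, I(c,V) = G(c)V, while the blank gives I(0,V) = G(0)V. Dividing and subtracting one yields

I(c,V)/I(0,V) − 1 = G(c)/G(0) − 1.

Voltage drops out, along with its sign. She should fit each whole sweep for its slope G and plot this fraction against c.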